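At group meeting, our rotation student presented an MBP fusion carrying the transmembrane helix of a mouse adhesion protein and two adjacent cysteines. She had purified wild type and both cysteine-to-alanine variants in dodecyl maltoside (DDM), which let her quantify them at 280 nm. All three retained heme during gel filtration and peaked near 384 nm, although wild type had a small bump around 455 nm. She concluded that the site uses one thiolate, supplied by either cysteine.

Her conclusion assumes that purification left the wild-type site intact. If DDM had already detached one of two thiolates, removing a cysteine would change little, and all three proteins could still carry heme. The bump at 455 nm could be what remains of that site.

The most useful next experiment is a change of detergent. She should divide wild-type membranes between freshly prepared 1% Triton X-100 and 2% DDM, extract for one hour at 4°C, and clarify. Column and elution buffers should then contain 0.1% Triton or 0.2% DDM, with each elution buffer serving as its own blank. Triton obscures 280 nm but leaves the Soret region clear, so she will need a separate, detergent-compatible protein assay.

Distinct bands at roughly 370 and 450 nm in Triton would favor two thiolates. She should then repurify all three constructs in Triton and ask whether the mutations collapse that pattern. Agreement between detergents would instead strengthen her present count.

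Little is known about how common this behavior is. Her report should show both conditions, with electron paramagnetic resonance to verify thiolate binding.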